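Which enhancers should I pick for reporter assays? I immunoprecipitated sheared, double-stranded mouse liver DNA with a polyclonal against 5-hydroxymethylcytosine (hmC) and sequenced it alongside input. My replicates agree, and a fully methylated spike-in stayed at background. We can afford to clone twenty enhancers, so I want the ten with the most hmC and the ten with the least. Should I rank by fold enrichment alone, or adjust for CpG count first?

Best answer: Before ranking anything, test whether your antibody sees hmC equally well whatever cytosine lies across the CpG. A polyclonal can bind hmC opposite 5-methylcytosine (mC) or hmC, yet barely bind it opposite plain C. Your bottom ten could then include enhancers rich in hmC/C, and adjusting for CpG count would not rescue them. Your spike-in cannot reveal this, because mC can help recognition while being poorly bound itself.

Run gel shifts on otherwise identical single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealed with excess unlabelled strand. Include single-stranded hmC DNA as a positive control. Titrate the antibody and calculate shifted/(shifted + free). If hmC/mC clearly exceeds hmC/C while mC/mC stays near zero, your ranking probably mixes hmC abundance with partner identity. The evidence for this bias is limited to one polyclonal on short probes, so your own lot has to settle it.

For your shortlist, repeat the immunoprecipitation on fully denatured DNA with an IgG control, and rank from that. You lose pairing information, which your question does not need.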